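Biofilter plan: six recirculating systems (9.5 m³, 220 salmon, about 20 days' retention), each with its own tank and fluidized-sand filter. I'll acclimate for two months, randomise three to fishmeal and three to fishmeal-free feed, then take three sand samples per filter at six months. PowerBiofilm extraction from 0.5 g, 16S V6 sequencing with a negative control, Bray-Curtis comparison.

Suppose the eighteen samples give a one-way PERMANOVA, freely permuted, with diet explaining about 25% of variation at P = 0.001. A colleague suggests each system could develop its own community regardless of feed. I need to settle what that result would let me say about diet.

Freely permuted PERMANOVA is built for independent units, such as separately treated plots, whose labels could be exchanged if treatment did nothing. These eighteen samples lack that property. Feed is assigned to whole systems, and three scoops from one fluidized, well-mixed bed share the same water, fish and colonisation history. There are six experimental units, each measured three times.

That matters if filters differ appreciably for reasons other than feed, which is likely. Separate loops with about 20 days' retention have eight months in which to establish and amplify their own biofilm communities, while mixing makes samples within a filter alike. Randomisation prevents systematic bias, but does not remove that divergence.

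The size needed to mimic the result can be worked out. Six systems provide five between-system degrees of freedom, so an arbitrary three-versus-three split captures, on average, one fifth of the between-system variation. If systems account for roughly 70–90% of the total, a meaningless diet label would explain about 14–18%, and 25% is within plausible reach of chance. Free permutation breaks up the triplicates and instead compares the result with an expectation of one seventeenth, about 6%. It can therefore readily return P = 0.001 with no diet effect at all.

The colleague's objection holds. The result would show that communities are structured by system and that the diet grouping describes 25% of the sample variation, but it would not establish that diet caused the difference. The analysis should pool each filter's samples or permute whole systems. With only ten distinct three-versus-three splits, the smallest attainable P is then 0.1, so the effect size, the six-system ordination and the true split's rank should be reported as exploratory. Sampling each filter before the feed change would strengthen the interpretation, but reaching P below 0.05 in this balanced test needs at least four systems per diet, where the minimum is about 0.029, or an independently restarted, rerandomised run.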